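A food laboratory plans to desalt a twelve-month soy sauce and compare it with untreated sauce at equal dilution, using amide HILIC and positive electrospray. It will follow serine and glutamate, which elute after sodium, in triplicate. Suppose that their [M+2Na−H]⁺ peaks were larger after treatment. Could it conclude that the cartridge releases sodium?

The inference assumes that crude and cleaned samples are detected equally well. Yet removing an interfering substance can strengthen a signal by itself, as when washing PCR inhibitors out of cat faeces makes parasite DNA amplify earlier. Here salt may be smothering ionization in the untreated sauce, so a working cartridge could be blamed for contamination.

The conclusion would not follow. In plasma, removing over 90% of sodium can enlarge these adducts for polar amino acids eluting after it, probably because suppression matters more than supply. Only early, less polar ones decline. To test this suspicion in sauce, compare the sodium cluster at m/z 226.95 in both extracts, and infuse labelled analytes after the column. Relieved suppression should show as a smaller cluster together with stronger infused signals at the targets' retention times.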